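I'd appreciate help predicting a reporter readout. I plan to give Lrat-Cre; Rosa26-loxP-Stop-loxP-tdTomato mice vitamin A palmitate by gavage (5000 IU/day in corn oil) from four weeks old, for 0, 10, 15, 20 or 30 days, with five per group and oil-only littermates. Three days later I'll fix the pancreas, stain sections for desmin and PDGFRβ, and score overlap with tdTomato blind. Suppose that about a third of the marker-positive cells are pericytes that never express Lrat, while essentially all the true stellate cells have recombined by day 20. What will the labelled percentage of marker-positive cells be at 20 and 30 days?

This reporter keeps a permanent record of Cre activity. Once a cell expresses enough Lrat-driven Cre to excise the stop cassette, it makes tdTomato from Rosa26 for the rest of its life, as do its descendants. Further vitamin A can recruit cells that have not yet recombined, but it cannot increase the count among those that already have. The three days before fixation allow recently recombined cells to accumulate visible protein.

Your percentage also depends on what goes into the denominator. Desmin and PDGFRβ stain both stellate cells and pericytes, so both will be scored as marker-positive. On your assumptions, every 300 such cells include about 200 stellate cells, essentially all red by day 20, and about 100 pericytes, which remain unlabelled however long you dose.

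Could another ten days change that mixture? Vitamin A would have to expand one population substantially relative to the other. Moving from 67% to 75%, for example, would require about 50% more stellate cells per pericyte. The expected effect of continued dosing is more retinoid storage in existing cells, so there is little reason to anticipate a shift that large.

You should see about 67% of marker-positive cells labelled at day 20 and about 67% again at day 30, with individual mice scattering by perhaps five to ten percentage points as a rough estimate. The unlabelled cells should lie mainly against vessel walls. That plateau at two-thirds would represent essentially complete labelling of the stellate cells, so dosing beyond 20 days would gain you nothing.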